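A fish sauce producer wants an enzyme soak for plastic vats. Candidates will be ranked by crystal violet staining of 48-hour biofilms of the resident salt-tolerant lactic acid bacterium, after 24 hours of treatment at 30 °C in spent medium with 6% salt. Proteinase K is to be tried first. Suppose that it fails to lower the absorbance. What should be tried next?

Begin with what the ranking assumes: that a gram of treated deposit takes up as much colour as a gram of untreated deposit. Any agent that cuts a material without carrying it away can break that assumption, because the remnant may be more accessible to dye.

An unchanged or higher reading therefore need not mean too little enzyme. The protease may be cutting surface proteins efficiently while a different polymer anchors the film. Raising the dose could then waste weeks on the wrong target.

In a biofilm of this type, protease can make staining darker and wider, possibly because cells loosen but stay attached. Periodate can do the same. The next candidate should be DNase I, as extracellular DNA may be the scaffold even at 48 hours, and the enzyme can reduce staining at this salinity. Add it directly to the spent medium for 24 hours, alongside a complete buffer control and cell-free blanks. A blank-corrected ratio of treated to control below one would support DNA as a target. Count attached cells after each enzyme before ranking them as cleaners.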